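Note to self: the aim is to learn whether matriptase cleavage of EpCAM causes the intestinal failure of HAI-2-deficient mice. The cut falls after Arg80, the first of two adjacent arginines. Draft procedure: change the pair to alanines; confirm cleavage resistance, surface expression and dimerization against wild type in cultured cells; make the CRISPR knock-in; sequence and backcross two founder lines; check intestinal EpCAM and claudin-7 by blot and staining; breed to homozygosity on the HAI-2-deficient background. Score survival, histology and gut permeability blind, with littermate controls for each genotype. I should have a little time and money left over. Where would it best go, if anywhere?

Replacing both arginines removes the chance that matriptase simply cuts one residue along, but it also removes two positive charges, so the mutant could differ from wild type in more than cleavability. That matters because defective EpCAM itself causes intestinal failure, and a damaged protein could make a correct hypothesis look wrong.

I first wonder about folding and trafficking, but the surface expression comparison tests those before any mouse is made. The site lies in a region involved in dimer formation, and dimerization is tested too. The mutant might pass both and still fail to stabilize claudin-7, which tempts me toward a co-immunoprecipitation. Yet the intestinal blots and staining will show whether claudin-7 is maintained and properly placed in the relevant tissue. None of those measurements shows that the protein can keep a gut working, though. If it passed them all and the homozygotes still sickened with HAI-2 present, I would have no allele with which to test rescue. That makes me question the second substitution, since only cutting after Arg80 has been mapped. The sequence alone won't tell me whether replacing its neighbor is necessary, harmless or damaging.

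Experimental evidence on this site is narrow, but it favors the smaller change. The double alanine can pass all these checks and still produce mice resembling EpCAM nulls. Glutamine at position 80 alone can remove most of the excess cleavage, with milder defects that emerge later. Why they differ is unresolved.

The leftover time and money will go to a second mouse allele, made alongside the first, with Arg80 changed to glutamine and Arg81 untouched. Before interpreting rescue with either, I will check that its homozygotes with normal HAI-2 have sound histology at an early age when HAI-2-deficient pups are already affected, and blot intestine on the disease background for residual cleavage.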